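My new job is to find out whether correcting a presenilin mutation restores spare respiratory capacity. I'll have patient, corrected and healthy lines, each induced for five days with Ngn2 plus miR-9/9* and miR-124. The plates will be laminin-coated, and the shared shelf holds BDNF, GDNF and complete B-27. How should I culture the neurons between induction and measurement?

To see a repair, I first have to see the fault, and I'd be looking in an environment designed to remove every disturbance. Such environments can also remove whatever makes groups differ. Mouse pups tested on spotless bedding often freeze rather than go to their mother, probably for want of a familiar smell, so their ability to approach is underrated.

What my dishes would lack is probably ordinary oxidative stress, given the vitamin E, glutathione, catalase and superoxide dismutase in complete B-27. All three lines might respire alike, and I'd wrongly call the correction irrelevant.

Antioxidant-rich medium can disguise the mutant's reduced reserve, so my primary condition will be 2% B-27 minus antioxidants, starting for all lines when doxycycline ends on day 5. I'll retain 200 µM ascorbate and feed every three days. With the microRNAs, the deficit may show by day 12, whereas Ngn2 alone can take until day 20. Since other groups get inconsistent results, I'll measure on both days and verify the medium's effect with complete B-27 wells.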